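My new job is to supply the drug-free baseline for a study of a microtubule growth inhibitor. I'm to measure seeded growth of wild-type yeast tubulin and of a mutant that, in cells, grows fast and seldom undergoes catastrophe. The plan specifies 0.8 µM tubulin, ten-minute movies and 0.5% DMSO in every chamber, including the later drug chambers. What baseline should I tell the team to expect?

Solvent effects come to mind first, but with equal DMSO throughout, they won't be mistaken for the drug's. What nags me is that one concentration has to serve two proteins with possibly different appetites for assembly. Any seeded reaction has a floor, under which nothing adds, and a ceiling, over which material comes together without seeds. A comfortable setting for one protein can be above the other's ceiling.

I know 0.8 µM is reasonable for wild type. The mutant's behavior in cells makes me suspect a lower ceiling, though it doesn't prove one. If I'm right, polymer forming in solution could draw down the free tubulin and leave little measurable growth on my seeds. I'd report a feeble baseline for a vigorous protein, and we'd have nothing to inhibit.

So I'll tell them to expect ordinary growth from wild type, and that the mutant may give usable rates only at concentrations where wild type gives none. My first session goes to pure mutant at 0.9, 0.7, 0.5, 0.3, 0.2 and 0.1 µM, with extra points wherever it behaves. If the two usable ranges turn out to be separate, I'll fit v = kC − b to each and compare the slopes, k, as our baseline.

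Should every dilution fail, I'll try equal parts mutant and wild type, although that has only one mutant's precedent. That means 0.25, 0.35 and 0.45 µM of each, against wild type at 0.5, 0.7 and 0.9 µM. I'll also need 0.45 µM wild type alone, which should stay bare if the blends depend on the mutant. Any later drug response would then have to be reported for the mixture.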